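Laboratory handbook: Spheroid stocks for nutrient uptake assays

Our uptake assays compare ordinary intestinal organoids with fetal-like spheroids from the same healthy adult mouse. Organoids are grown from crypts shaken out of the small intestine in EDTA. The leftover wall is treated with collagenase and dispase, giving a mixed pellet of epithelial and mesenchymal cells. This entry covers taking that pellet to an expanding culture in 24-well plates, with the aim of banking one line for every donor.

1. Gel 150–200 µL Matrigel in each well at 37°C, so the cells have somewhere to land.
2. Wash the pellet twice in basal medium with 2 mM EDTA and twice in DPBS with 10% serum to clear the enzymes (300 × g, five minutes each).
3. Spread the cells over the gel in about 250 µL liquid EGF/Noggin/R-spondin medium (ENR). Embedding them like crypts, with or without an underlay, skips attachment. Expect direct embedding to lose about two donors in three.
4. **Allow one hour at 37°C in 5% CO2.** Attachment is what makes most donors productive, possibly because spreading mimics injury.
5. Aspirate gently to spare attached cells, and cover them with 100–150 µL Matrigel.
6. When it has set, supply 500 µL ENR with 10 µM Y-27632. Replace this with basal medium after 48 hours, since spheroids left in ENR darken and shrink.
7. Feed on alternate days and passage expanded, clear cysts into domes. Confirm growth without mesenchyme or added factors, because ordinary organoids also turn cystic near mesenchyme.

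Only one laboratory's work supports the advantage, so verify it by plating one digest both ways.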